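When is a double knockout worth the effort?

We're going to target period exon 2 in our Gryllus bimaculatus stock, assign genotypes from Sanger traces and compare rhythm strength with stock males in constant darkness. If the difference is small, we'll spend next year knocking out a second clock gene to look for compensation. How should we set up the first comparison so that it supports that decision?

Verify two intact period copies in your founders, outcross mates and controls. One white-eyed colony already carries a null deletion, and controls homozygous for it would shrink your difference, sending you after compensation for the wrong reason. Its frequency and occurrence in other stocks remain unsettled.

Sequencing is sufficient for an uninjected cricket with two alleles at the target. It also suffices for an unedited cricket when it, or both parents, has verified sequence and copy number across the gene. Injected animals can be mosaic, so their mixed traces don't qualify.

Screen the remainder by amplifying exons 1, 2 and 3, with an unlinked amplicon and known wild-type DNA as controls. Repeat the extraction or PCR if either control fails. When controls work but exons 2 and 3 don't, isolate the cricket. Confirm using amplicons along the gene and the sequence of head cDNA spanning exons 1 to 16.

That screen misses carriers, so follow it with replicate leg-DNA qPCR. Divide exon 2 quantity by that of a single-copy autosomal reference, then by the same ratio from an uninjected cricket with two exon 2 alleles. Validate this in your lab, since its accuracy here hasn't been established. Keep results near 1 and rerun doubtful ones. For results near 0.5 or zero, use exon 3 to exclude primer mismatch, and remove confirmed cases.

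Why would unedited animals act like knockouts? The molecular defect is known: the transcripts lack exons 2–10, including the start codon and PAS domains. Homozygotes give no target product, while carriers should read normally from their remaining copy. Homozygous males lose normal rhythms in darkness. Background mutations may contribute to that behavior, though they are unlikely to be its main cause, and qPCR cannot resolve the question.

That uncertainty doesn't alter the plan. If you find the deletion, try breeding exclusively from two-copy animals first. Recheck their offspring and apparent edited homozygotes, and base next year's decision on those verified groups.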